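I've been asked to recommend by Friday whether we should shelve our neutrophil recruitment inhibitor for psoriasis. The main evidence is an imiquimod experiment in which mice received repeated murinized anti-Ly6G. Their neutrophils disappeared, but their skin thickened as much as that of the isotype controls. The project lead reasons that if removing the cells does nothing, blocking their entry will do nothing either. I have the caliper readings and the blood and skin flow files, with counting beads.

Before advising, I need to know what increased. This antibody can clear neutrophils yet raise monocytes, which could have maintained the thickening. That compensation is unproven, so I'll start with our files, calculating monocytes per microliter and per ear against inflamed controls, with confidence intervals. Percentages would rise regardless.

If counts are convincingly stable, the null stands. If they rose, I'll recommend postponing the decision for a repeat, probably with rat 1A8. It depletes less well, so we must verify substantial skin neutrophil loss alongside unchanged monocytes. A second null would then count against the program.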